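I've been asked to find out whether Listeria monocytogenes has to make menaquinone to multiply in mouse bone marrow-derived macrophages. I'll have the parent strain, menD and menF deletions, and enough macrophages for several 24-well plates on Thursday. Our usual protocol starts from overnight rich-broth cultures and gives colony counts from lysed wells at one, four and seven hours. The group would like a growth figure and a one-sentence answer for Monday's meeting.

Above all, I need to start menaquinone-limited cultures on Wednesday. Coming from rich broth, both mutants multiply like the parent for several hours in these cells, whereas after limitation they are impaired. The likeliest reason is that broth leaves them enough cofactor for a few divisions. Our protocol alone would tempt me to tell everyone that menaquinone is unnecessary or comes from the macrophage.

1. I'll grow all three strains overnight in minimal medium with 25 ng/ml menaquinone. Zero isn't an option, as the mutants wouldn't grow.

2. Beside those, I'll grow each in rich broth and in minimal medium with ample menaquinone. The ample cultures let me separate a shortage of cofactor from a change of medium.

3. On Thursday I'll wash the bacteria and infect with equal viable counts, plating the inocula to confirm the doses.

4. I'll run each of the nine cultures with and without 50 μg/ml menaquinone supplied to the infected cells, keeping the solvent the same. I need this add-back because a night of limitation might just leave bacteria generally unfit. Eighteen conditions at three times in triplicate make 162 wells, so I'll seed seven plates.

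5. I'll remove and kill extracellular bacteria as usual, then lyse and plate at the scheduled times.

6. I'll calculate doublings as log2(later count / one-hour count). Limited mutants invade a little less well, and using the inoculum as my baseline would score that as failed replication.

7. I'll plot the three precultures side by side, with add-back curves on each panel.

If the mutants also struggle after ample menaquinone, I'll examine the medium first. If add-back does nothing, I'll pursue delivery, starvation damage or a missing pathway intermediate. If only the limited mutants lag and add-back restores them, Monday's sentence will be that intracellular multiplication requires menaquinone synthesis when the prior supply is low.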